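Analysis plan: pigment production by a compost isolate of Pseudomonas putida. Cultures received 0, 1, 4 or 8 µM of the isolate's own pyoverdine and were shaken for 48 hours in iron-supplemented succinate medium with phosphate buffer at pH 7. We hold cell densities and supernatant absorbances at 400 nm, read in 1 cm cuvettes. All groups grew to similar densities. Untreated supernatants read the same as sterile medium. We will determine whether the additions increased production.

Each dose will be compared directly with the untreated group. That comparison can mislead when controls are iron-limited and already producing, as happens with 2 µM ferric chloride in neutral phosphate. Added pyoverdine then supplies iron and seems inhibitory, which calls for a repeat with fresh ferrous sulfate. Here, the controls grew without detectable pigment, so the baseline is already repressed and the iron source needs no change. We will calculate net synthesis in µM as blank-corrected A400/0.019 minus the dose, and report differences from control with confidence intervals.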